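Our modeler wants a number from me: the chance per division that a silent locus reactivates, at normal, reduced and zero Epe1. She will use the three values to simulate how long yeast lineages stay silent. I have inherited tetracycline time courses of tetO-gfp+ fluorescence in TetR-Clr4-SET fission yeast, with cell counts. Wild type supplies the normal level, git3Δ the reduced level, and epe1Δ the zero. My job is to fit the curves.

These curves only form an Epe1 dose series if they begin from comparable silencing, and I doubt the middle one does. Loss of Git3 extends silencing at a native boundary, yet compromises this reporter while the tether is still bound. Other cAMP targets might be involved. That rests on little evidence, so our time-zero data must decide.

Before fitting, I'll compare each full starting histogram against silenced wild type and unsilenced cells, defining off by the 99th percentile of a GFP-free strain.

For matching strains, I'll compute R = final off fraction / initial off fraction. If her model assumes constant, irreversible loss, the apparent probability over n doublings is 1 − R^(1/n).

It would be easy to feed git3Δ through the same formula, since every normalized curve begins at one. But weaker starting chromatin would then enter her simulation as faulty inheritance, and a small denominator would add noise. If its baseline is displaced, I'll send two estimates and mark the third "not determined because initial silencing is defective." She must not enter it as zero memory.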